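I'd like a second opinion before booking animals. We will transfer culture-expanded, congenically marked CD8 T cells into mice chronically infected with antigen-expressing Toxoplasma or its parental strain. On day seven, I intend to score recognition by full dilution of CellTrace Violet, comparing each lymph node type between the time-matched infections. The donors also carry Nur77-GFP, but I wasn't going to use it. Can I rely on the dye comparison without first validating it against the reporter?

Yes. Dye is the default readout here, and it needs no confirmation from GFP. In at least one chronic mouse Toxoplasma infection, these cells show similar GFP with or without antigen on day seven, although full dilution is roughly five times as common with antigen. Requiring the two signals to agree would discard a real response.

Label with 10 μM CellTrace Violet for 20 minutes at 37 °C. Inject 4 to 5 million cells per mouse intravenously, 5–6 weeks after infection. Seven days later, gate on the congenic marker and calculate the fully diluted fraction.

Your control is also right. Some cells dilute fully without antigen, and the parental group measures that background. Inguinal nodes could not replace it, because they show about as much dilution as the brain-draining deep cervical nodes.

The answer applies to the host as a whole, since dye records neither the place nor the time of division. Run the experiment as planned, and report a clear excess over the matching parental nodes as antigen recognition.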